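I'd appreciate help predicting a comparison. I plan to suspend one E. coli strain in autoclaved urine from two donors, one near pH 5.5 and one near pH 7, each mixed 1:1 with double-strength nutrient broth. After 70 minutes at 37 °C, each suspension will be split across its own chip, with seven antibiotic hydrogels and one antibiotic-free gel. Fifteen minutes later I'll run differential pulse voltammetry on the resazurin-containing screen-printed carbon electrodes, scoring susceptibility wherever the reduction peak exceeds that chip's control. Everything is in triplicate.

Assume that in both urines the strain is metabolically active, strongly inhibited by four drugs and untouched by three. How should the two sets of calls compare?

Let's begin with what a resazurin test normally relies on. It was built around defined media, where pH and background are consistent, so a larger remaining peak means less bacterial metabolism. Urine doesn't offer that consistency between donors, and nutrient broth buffers too weakly to erase the difference. But we compare each drug with a control on the same chip, in the same urine, so we only need consistency within a chip, and we have that.

Now let's size up the pH effect. Resazurin reduction involves protons, so we expect the peak to move by roughly 60 mV per pH unit, or around 0.1 V at most here, and its height may change too. That could matter if we read a fixed potential, but a sweep lets us locate the peak in each urine. The shift applies to all eight positions alike, so it won't reverse their order. Acidity can also weaken some antibiotics, but we've been given strong inhibition by the same four in both urines.

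What about electroactive constituents and fouling? Urate and ascorbate oxidise at potentials well positive of resazurin reduction, and any direct dye reduction or electrode fouling is shared with the control. To change the calls, these effects would have to nearly abolish the peak or swamp the gap between active and inhibited cells. That is unlikely in ordinary urine diluted by half.

So we should expect the same calls from both donors. The four effective drugs leave more resazurin and score susceptible, while the other three sit at the control level and score resistant, with "exceeds" meaning beyond replicate scatter. Peak positions, absolute currents and the size of the gaps may differ between the urines, but the pattern should match.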